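Can a measurement agree with itself and still fail to repeat? A spectrometer estimating crop water can give tight readings that are offset from those of a unit with different optics, possibly because stray light matters where the detector is weak.

Scores for attending to whole shapes or their details can also agree across one session and change by next week, probably because temporary states affect the entire session. Extra trials don't help. In each case, internal repeats share the disturbance.

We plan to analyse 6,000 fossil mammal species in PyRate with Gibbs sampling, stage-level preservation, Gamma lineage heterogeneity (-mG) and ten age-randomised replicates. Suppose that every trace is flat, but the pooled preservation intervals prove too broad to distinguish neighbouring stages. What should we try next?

Flatness vouches for each run only internally, so separately precise answers may lie far apart. Each chain is like one instrument or session, and pooling could disguise their disagreement as poor dating. In large marine datasets, Gibbs with -mG can cause just such false convergence, probably by mixing poorly. For mammals this remains a suspicion.

Plot the replicates separately, then run independent chains on identical ages. Disagreement there cannot come from dating. No calibration will repair it, as it might a spectrometer, so rerun without -mG and check a subset against Metropolis-Hastings, which should match almost exactly. If lineage differences matter to the question, fit -mG with Metropolis-Hastings on smaller groups.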